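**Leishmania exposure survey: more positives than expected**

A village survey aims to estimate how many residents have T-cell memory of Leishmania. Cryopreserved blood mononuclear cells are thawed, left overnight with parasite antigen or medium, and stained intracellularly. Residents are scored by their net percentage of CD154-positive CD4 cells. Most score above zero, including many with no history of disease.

**Possible cause:** High CD154 background leaves noise after subtraction, and stimulation can add non-specific activation. Both can masquerade as memory.

**Remedy:** Rescore using CD4 cells producing IFN-γ, TNF or IL-2, restaining fresh aliquots if necessary. Test antigen against medium counts with a one-sided Fisher's exact test. Positives must reach both three times background and a Benjamini–Hochberg false discovery rate of 0.01 or lower. Report CD154-only signals as unresolved.

**Check:** Support comes from limited tuberculosis data, and laboratories report conflicting experiences. Confirm that your readout separates independently classified positive and negative residents.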